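Killer yeast assays are meant to reveal whether a yeast responds to its neighbour's toxin. Clearing, death staining and colony counts all register harm, however, so cells that respond by elongating can score negative on all three.

In bacterial classification, several tree-building methods can place a ribosomal sequence in the same wrong genus, because all inherit errors from one reference alignment. In both cases, tests agree because they share a weakness.

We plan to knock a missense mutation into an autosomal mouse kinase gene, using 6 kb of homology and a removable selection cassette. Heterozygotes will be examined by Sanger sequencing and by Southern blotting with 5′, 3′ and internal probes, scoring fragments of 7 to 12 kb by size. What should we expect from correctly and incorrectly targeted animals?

These checks also have something in common, so one fault could escape them all.

| Case | Shared dependence | What escapes |
|---|---|---|
| Yeast | Harm to cells | Shape change |
| Trees | One alignment | Misaligned bases |
| Knock-in | Presence of local sequences | An extra normal copy |

Targeting can create a tandem duplication longer than the probed fragments, leaving a normal copy beside the mutant one. The other chromosome supplies normal sequence anyway. Expect such a mouse to look correct, and its normal copies to be undercounted.

Correct fragments and a mixed peak therefore do not prove replacement. Reanalysis can repair a tree, but here you need a different measurement. Use digital PCR against a reference gene, normalised to wild type. Clean replacement gives two copies and a 1:1 normal-to-mutant ratio, while one retained copy gives three and 2:1. Alternatively, breed homozygotes and require that the normal sequence disappear.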